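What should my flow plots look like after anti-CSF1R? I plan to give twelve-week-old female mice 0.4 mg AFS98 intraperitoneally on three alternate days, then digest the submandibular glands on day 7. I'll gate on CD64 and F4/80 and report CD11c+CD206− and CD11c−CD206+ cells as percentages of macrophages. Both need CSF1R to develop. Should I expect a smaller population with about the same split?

Best answer: You are using what cells need while they develop to predict what they need during one week of adult life. Those requirements can differ, so two populations with the same developmental dependence may disappear at very different rates when the signal is briefly cut off.

Expect a marked fall in the abundant CD11c+ cells, but don't count on the same split. Some labs find CD206+ cells relatively spared, and others lose them heavily. Dose, route, sex, timing and gating all vary, and none has been tested as the explanation. Percentages won't tell you which outcome you have. The CD206+ share rises if those cells are untouched, and also if most vanish while CD11c+ cells fall further, so you could report sparing in the middle of a large loss.

Depletion can be unequal without being selective, and your schedule needs its own pilot. Run a few treated and isotype mice with counting beads, and calculate each subset per gland. Stain sections for IBA1 and CD206 too, since digestion may release the CD206+ cells poorly. Until then, plan on having only 5–20% of either subset left.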